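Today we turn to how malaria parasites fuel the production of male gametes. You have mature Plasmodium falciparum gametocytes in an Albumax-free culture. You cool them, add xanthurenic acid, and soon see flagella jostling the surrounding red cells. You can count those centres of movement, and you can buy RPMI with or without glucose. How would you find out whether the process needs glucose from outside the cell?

Your most important decision is how much serum to use. Serum contains about five millimolar glucose, so the usual ten percent gives you five hundred micromolar. Exflagellation is half-maximal around one hundred and saturated around three hundred. Your supposedly starved cells would be well fed.

Naturally, you want to leave serum out. But then even cells with plenty of glucose perform well on some days and poorly on others. They seem to need something else in serum, and we don't know what. You have lost your dependable positive control.

So keep one part in a thousand. That brings only five micromolar glucose, and you can expect a full response when you add sugar and none when you don't.

At the bench, put ten microlitres of human serum into ten millilitres of buffered, glucose-free RPMI. Divide it, and bring half to two grams of glucose per litre. Wash each sample three times at thirty-seven degrees in its own medium, serum included. Be quick and keep the timing equal, because ATP drops considerably within about twenty minutes of starvation. Activate in that same medium at room temperature with one hundred micromolar xanthurenic acid. Twenty minutes later, count centres and divide by the count for that culture in glucose and ten percent serum. Don't count round cells, because starved males get that far too.

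These numbers rest on limited work in one strain, so calibrate. In at least three independent cultures, take serum from ten percent through a tenth of a percent to zero, with and without glucose. Pick a level that consistently gives the all-or-nothing contrast. Hold it fixed, vary glucose from zero to 0.1 grams per litre, and fit a four-parameter curve.

Your background should sit well below the rise. To estimate it, multiply culture glucose by the cube of the fraction left per wash, then add the serum's share. Also try returning glucose only at activation, to check for washing damage. And remember that none of this establishes fertility or long-term growth in so little serum.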